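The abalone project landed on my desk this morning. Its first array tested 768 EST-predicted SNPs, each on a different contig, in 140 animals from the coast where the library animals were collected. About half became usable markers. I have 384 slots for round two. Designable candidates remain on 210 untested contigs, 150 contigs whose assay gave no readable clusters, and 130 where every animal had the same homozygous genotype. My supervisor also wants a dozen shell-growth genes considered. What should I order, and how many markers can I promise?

The 130 look inviting because their assays ran cleanly, yet they are my weakest option. Each has already shown that its alignment can predict variation we cannot find. If bad reads or a rare haplotype were responsible, the next site may share the fault. With 140 local animals, I can hardly blame sampling. The 150 failures more likely suffered from something beneath an oligo, such as an intron boundary, which I can move away from.

I will start by confirming the old classifications: polymorphic, monomorphic, failed or probably paralogous. Anything with heterozygosity over roughly 0.9 goes into that final bin and stays off the order.

Next come the 210 untested and 150 failed contigs, with equal standing and no reuse of failed oligo sites. That fills 360 slots. Only the last 24 go to monomorphic contigs, however attractive the others' design scores are.

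Within each contig, I want three or more reads carrying the minor allele where possible, preferably from different animals. I cannot say how much this will help, and it will cost us some rare variants.

The shell genes face the same scrutiny, including a look at whether their reads came from a single family. Any with a monomorphic history must fit within those 24 slots, at about three assays for each marker we hope to get.

Yield equals assay success times the proportion polymorphic among successes. Carrying forward our one half gives 180 markers from the 360. Two-thirds of that rate gives eight from the 24. I will quote about 190 as a provisional estimate.

These ratios are not well established, and abalone may be variable enough for oligo mismatches to spoil second attempts too. When the calls arrive, I will work out both rates for each history, attach binomial confidence intervals, and revise the priorities before we order again.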